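At a glance, I'd have said that a polymer film flattening quickly on a nonstick coating must be runny. In fact it slips, and a no-slip model fits nicely by underestimating viscosity severalfold. One should calibrate viscosity on bare silicon, then fit slip. More generally, clamping the uncertain parameter corrupts one that could have been measured elsewhere.

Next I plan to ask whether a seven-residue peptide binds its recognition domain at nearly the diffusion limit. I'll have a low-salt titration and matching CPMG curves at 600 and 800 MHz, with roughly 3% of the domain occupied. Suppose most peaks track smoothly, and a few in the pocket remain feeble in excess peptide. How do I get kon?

Routine fitting would clamp bound R2 to free R2, leaving other numbers to make up any shortfall. Feeble peaks suggest that the complex exchanges among conformations, raising its R2 however light the peptide. That's my slip, and the bound population, pB, is my viscosity. From NMR experience rather than analogy, pB drops, and Kd can rise around tenfold while |Δω| stays right. I could wrongly dismiss diffusion-limited binding.

My bare silicon is the titration, although it supplies pB only indirectly. I'll inspect the endpoint peaks, allowing for leftover free-bound broadening, then calculate pB from the titration Kd and total concentrations. Holding it fixed, I'll float both R2 values and one shared kex. Then kon = (1 − pB)kex/Kd, and I'll repeat the fit across the uncertainties in Kd and concentrations.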